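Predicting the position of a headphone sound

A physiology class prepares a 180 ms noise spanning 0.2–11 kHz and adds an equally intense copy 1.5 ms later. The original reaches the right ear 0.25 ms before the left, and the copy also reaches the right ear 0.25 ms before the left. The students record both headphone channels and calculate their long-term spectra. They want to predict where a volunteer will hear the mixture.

Adding a delayed copy to a noise creates spectral peaks and notches whose spacing depends on the delay at that ear. The two ears receive different patterns only if their copy delays differ.

That happens when the sounds have opposite interaural time differences (ITDs). For delay D and ITD magnitude T, the gains are then 2|cos(πf(D+T))| on the leading side and 2|cos(πf(D−T))| on the lagging side. When D equals T, level differences agree across frequency and pull toward the lag. At longer delays they alternate and the lead wins, even if 500–750 Hz favors the lag. Long-term phase misses this advantage, which plausibly comes from emphasizing timing during rising within-band envelopes.

In this exercise, however, both sounds have the same ITD. Each ear receives its copy after exactly 1.5 ms, so the entire left waveform is simply the right waveform shifted by 0.25 ms. There are no competing directions for envelope weighting to separate, and ordinary long-term analysis is appropriate.

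1. Take the Fourier transform of each complete recording, using a window that includes the whole sound in both channels.
2. Compare levels across frequency. Both ears have the gain 2|cos(πfD)|, so the level difference should be near zero. Omit deep notches, where background noise makes measurements unreliable.
3. Subtract the left phase from the right phase over roughly 0.2–1.5 kHz, unwrap the difference if necessary, and divide by 2πf. Expect a constant right-ear advance of 0.25 ms.
4. Cross-correlate the channels and confirm that the largest peak gives the same advance. If it does not, inspect the routing and stimulus files.
5. Predict an image on the right, as the timing indicates.

This calculation establishes the side. To estimate how far to the right the image lies, have the volunteer match its position with a single noise of adjustable ITD.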